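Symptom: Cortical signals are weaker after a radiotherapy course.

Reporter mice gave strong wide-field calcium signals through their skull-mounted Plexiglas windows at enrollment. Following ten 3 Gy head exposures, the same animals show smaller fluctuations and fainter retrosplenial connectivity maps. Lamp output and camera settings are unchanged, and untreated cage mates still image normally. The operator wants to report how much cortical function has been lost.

Possible causes: The brain may be injured, the plastic and cement assembly may have lost optical quality in the beam, or both. Normal cage mates do not clear the window of suspicion, because theirs were never exposed. Enrollment recordings have the same limitation.

Checks: Compare early and late raw images for brightness, reflectance, and crisp vessel edges. After correcting for hemoglobin, see whether power fell equally at all frequencies, which suggests an optical cause, or selectively above the noise floor, which suggests a biological one.

Remedy: Start a new cohort and deliver every fraction before window surgery. Omit pretreatment imaging, and randomize animals of equal age to a separate sham anesthesia group. Operate on both groups when they are fit, provisionally 7–14 days after treatment. Following recovery and a week of habituation, compare them at one, two, and three months after the last exposure.

Existing data: Do not report neuronal loss of function without independent support, such as electrode recordings.

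Limits: This fault rests on sparse evidence, and no correction factor exists. Glass windows and smaller doses may behave differently.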